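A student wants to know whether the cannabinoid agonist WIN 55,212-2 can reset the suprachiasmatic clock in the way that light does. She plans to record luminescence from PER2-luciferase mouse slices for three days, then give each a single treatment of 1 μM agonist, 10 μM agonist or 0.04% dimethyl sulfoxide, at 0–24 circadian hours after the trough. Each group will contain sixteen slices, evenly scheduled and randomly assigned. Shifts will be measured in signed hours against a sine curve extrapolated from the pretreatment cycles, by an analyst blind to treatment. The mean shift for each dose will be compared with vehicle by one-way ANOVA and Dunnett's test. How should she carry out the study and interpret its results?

The difficulty is that light's effect depends on when it arrives. It delays the clock in early subjective night, advances it in late night, and does little during subjective day. If the agonist did exactly that, averaging signed shifts over 24 hours would cancel delays against advances and dilute the remainder with unresponsive slices. Shifts of a couple of hours could average to almost nothing. Even scheduling ensures this mixing, and the extra variance further weakens the ANOVA.

She should therefore make treatment phase part of the design. Taking the PER2 peak as approximately circadian time 12, she could treat at about times 6, 15 and 22, with both doses and time-matched vehicle at each, since handling can itself shift slices. Sixteen slices spread around the cycle are too sparse, so she should aim for roughly six to eight per treatment per phase, then test the treatment-by-phase interaction and compare doses with vehicle within each phase. A glutamate or NMDA control would confirm that the slices can show light-like resetting.

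Early-night delays and late-night advances with little daytime effect would support light-like resetting, while daytime advances would suggest a nonphotic pattern. A null result from the pooled analysis would not show that the agonist cannot reset the clock.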